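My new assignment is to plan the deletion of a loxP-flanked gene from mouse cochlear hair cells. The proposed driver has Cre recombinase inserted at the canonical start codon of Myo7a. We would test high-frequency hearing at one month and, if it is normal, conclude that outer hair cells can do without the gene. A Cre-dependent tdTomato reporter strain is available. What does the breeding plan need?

Normal hearing would mean little if the relevant cells kept the gene, and high frequencies depend on the cochlear base. In mice, a tag at this same start codon shows canonical MYO7A declining in outer hair cells from apex to base, a gradient present even at day 30. In six-day-old Myo7a::Actin-GFP mice, the promoter leaves basal outer hair cells essentially unlabelled. Whether this Cre shares that gap is unsettled, but if it does, I could wrongly call the gene dispensable.

I will first cross it to the reporter and collect a few cochleae at one month. I will counterstain for the hair cell marker MYO6, hold imaging settings constant and count the red fraction of inner and outer hair cells separately in the apical, middle and basal turns.

Good basal outer cell coverage means I keep the driver. If only inner cells are well covered, Atoh1-Cre or Gfi1-Cre is my first thing to try, with the same counts and checks of onset, other expressing cells and hearing. I will breed the deletion cohort with whichever driver demonstrably reaches my targets.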